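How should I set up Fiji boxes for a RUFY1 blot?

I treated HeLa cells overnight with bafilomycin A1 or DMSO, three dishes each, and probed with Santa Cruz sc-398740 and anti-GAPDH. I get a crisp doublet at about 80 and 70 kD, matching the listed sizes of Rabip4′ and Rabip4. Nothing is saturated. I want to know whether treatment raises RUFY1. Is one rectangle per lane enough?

Most people would enclose the doublet and call it total RUFY1, but here that counts signal from something else. With sc-398740 in HeLa, knocking down RUFY1 weakens the upper band and leaves the lower one standing. Crispness and the expected size do not establish identity. If your two bands were equally strong in DMSO and the lower stayed constant, a real threefold rise would read as twofold.

Draw your rectangle around the 80 kD band only, and place a background rectangle on nearby empty membrane, away from the 70 kD band. With pixel values arranged so that bands are bright, take area × (band mean − background mean). Do likewise for GAPDH, form the RUFY1/GAPDH ratio, and scale each ratio to the DMSO average on that blot. Describe the result as "long-isoform RUFY1 (Rabip4′)".

This cross-reaction has not been widely characterized, and the protein responsible is unidentified. On your next gel, include an siRNA against both isoforms and make sure the signal inside your rectangle largely disappears.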